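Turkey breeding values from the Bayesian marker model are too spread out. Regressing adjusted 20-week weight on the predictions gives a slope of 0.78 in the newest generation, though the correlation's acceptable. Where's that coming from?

My best bet is that the model shrinks marker effects too little because the genetic variance is overestimated. A slope of 0.78 means predicted differences are about 28% too large. Check its standard error first, bootstrapping by sire family, since with few families it may not differ convincingly from 1.

Compare the model's heritability with your established REML estimate. If it is higher, look for missing hatch, flock, sex or maternal effects, which markers readily absorb, then refit with those included and a variance prior centred on the REML value.

Next comes selection. If mainly the heavier birds were genotyped, or validation birds were preselected on early weight, the slope can be distorted. Compare genotyped birds with their whole hatch. The remedy is a single-step evaluation including ungenotyped birds and the earlier weight.

Marker effects also carry over imperfectly between generations. Suspect this if the slope falls as the gap between training and validation grows, and update training with recent birds.

Finally, calculate the slope within each sex and hatch. Toms vary more than hens, so pooled predictions can be too spread out for hens, which calls for scaling within sex or a two-trait model.

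Meanwhile, multiplying deviations from the mean by about 0.8 is a reasonable stopgap. It leaves rankings within the generation unchanged, but matters for indexes and forecasts of gain.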